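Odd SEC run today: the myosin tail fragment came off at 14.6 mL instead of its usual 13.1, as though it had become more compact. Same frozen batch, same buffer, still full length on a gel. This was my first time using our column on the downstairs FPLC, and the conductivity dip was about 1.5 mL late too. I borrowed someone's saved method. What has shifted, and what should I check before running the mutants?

The volume axis has shifted, and your protein is almost certainly unchanged. Salt cannot become more compact, so the same delay in the conductivity dip points to the method or instrument.

My best bet is that the borrowed method starts counting before injection, for example by including a short equilibration step. Find the injection mark in the run log and set it as zero. If the peak returns to 13.1 mL, you have your answer. Also check whether your usual method zeroes after emptying the loop.

Otherwise, look for extra volume in the flow path, such as a larger, partly filled loop or long, wide tubing. These usually broaden the peak too, and the fix is to use your usual loop and short, narrow tubing. An underdelivering pump is less likely because it would delay the dip more than the protein, but you can check by weighing a nominal 5 mL of water and purging the pump if it falls short.

Before the mutants, save your own copy of the method and confirm its column volume, flow rate, pressure limit and fraction collector delay. Then run wild type and mutants on the same system with the same loop and load. The distance from peak to dip makes a handy check against your older runs.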